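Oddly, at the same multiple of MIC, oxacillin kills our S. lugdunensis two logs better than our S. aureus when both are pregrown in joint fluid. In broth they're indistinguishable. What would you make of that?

My best bet is that your S. aureus forms protective aggregates in joint fluid and your S. lugdunensis has formed much smaller ones by the time you dose. S. aureus clumps readily through ClfA and its fibronectin-binding proteins, and slow-growing cells within clumps survive oxacillin, which needs active wall synthesis. S. lugdunensis has its own fibrinogen-binding protein, Fbl, but clumping varies between isolates. Broth lacks the host proteins, so the difference would disappear there.

The next possibility is that S. aureus reaches a higher density or enters stationary phase sooner during pregrowth. Also, equal multiples of the broth MIC may not be equivalent in fluid. Oxacillin is heavily protein bound, and although that affects both species, it can leave free drug near the MIC, where a small difference in susceptibility matters. Finally, the fluid itself may be harder on S. lugdunensis, which drug-free controls would show.

I'd first measure aggregate size in both cultures under the microscope at dosing and count them before and after dispersal, starting with proteinase K at about 100 µg/ml for 30 minutes at 37°C. Check on broth cultures that both tolerate this. A much bigger jump in the S. aureus count would support aggregation, and would also mean that your starting inocula were less well matched than they looked.

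Then repeat the kill with intact and predispersed cultures at matched cell numbers, sampling at 0, 4 and 24 hours. Wash both and challenge in broth to limit reclumping, alongside your usual fluid condition, and disperse every sample before plating. If predispersal closes the gap, aggregation is your explanation. If it doesn't, try shorter pregrowth to test growth state, and an oxacillin concentration series in fluid to test exposure. A gap that vanishes at higher doses suggests too little free drug, whereas a persistent plateau suggests tolerance.

The gap may also depend on when you dose, because S. aureus aggregates can grow from microscopic to visible within hours in shaken fluid. Both sizes occur in infected joints, so compare killing at both stages. Timing varies between labs and species, so find those stages with a short time course for each isolate.

Before calling it a species difference, try three to five isolates of each in the same fluid pool. Survival that tracks clumping across them would be much more persuasive than a single pair.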